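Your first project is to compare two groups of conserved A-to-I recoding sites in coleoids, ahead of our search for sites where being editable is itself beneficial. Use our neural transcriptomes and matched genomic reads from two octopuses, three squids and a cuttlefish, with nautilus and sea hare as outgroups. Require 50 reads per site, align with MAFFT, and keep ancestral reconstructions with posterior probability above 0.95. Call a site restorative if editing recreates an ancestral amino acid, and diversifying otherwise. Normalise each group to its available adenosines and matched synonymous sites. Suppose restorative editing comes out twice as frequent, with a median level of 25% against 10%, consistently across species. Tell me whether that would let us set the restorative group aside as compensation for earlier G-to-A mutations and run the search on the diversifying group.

The first thing to test is whether the difference could be an artefact. Matched genomic reads guard against polymorphisms posing as editing, and normalisation addresses unequal opportunity for the two kinds of change. At 50 reads, a 10% site yields about five edited reads, so some weak sites will be missed, but losing them would tend to narrow the gap in medians. Ancestral errors remain possible, although two outgroups and a strict posterior cutoff make them an unlikely explanation. Agreement across species partly reflects shared ancestry, but the pattern can reasonably be taken as real.

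Compensation would produce that pattern: editing masks a harmful G-to-A mutation, and selection keeps the level high. But would beneficial editability look different? Suppose an ancestral G became an editable A and was retained because having both proteins is useful. That site would also be called restorative. Its edited product has already worked in an ancestor, so it should be tolerated more often, and at higher levels, than an untested amino acid. Both explanations can therefore give more frequent and stronger restorative editing. Nor does the 25% median separate them, since leaving three quarters of transcripts unedited fits either adequate partial rescue or a useful mixture.

That objection holds because the classification records amino acid history, whereas the search asks whether an editable A is better than either fixed alternative. Even a diversifying site could merely be standing in for a G that would do as well. The explanations diverge in what happens afterwards. Under pure compensation, a genomic return to G should be neutral or favoured, while beneficial editability should cause it to be selected against.

The result would therefore not justify setting the restorative group aside, and confidence in that is high, although many of its sites may prove compensatory. Run the search on both groups, labelled separately, testing for a deficit of genomic A-to-G substitutions relative to comparable unedited adenosines with the same ancestral history.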